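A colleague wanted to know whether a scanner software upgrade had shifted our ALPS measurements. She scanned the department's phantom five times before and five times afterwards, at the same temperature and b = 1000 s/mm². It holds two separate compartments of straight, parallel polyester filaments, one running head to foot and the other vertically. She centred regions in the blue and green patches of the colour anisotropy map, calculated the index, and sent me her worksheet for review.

Most people would start by picking clean blue and green voxels, just as she did, and here that is right.

In a brain I would hesitate. Left–right axons can thread through those voxels, raising Dxx and the index while barely affecting colour or anisotropy. That is the reason for placing brain regions on a map darkened wherever the middle-to-smallest eigenvalue ratio exceeds about 1.8. Her compartments, however, each contain one set of parallel filaments, and the sets never meet. There is no second fibre population to avoid, so her placements can stand.

My review therefore covers only routine matters. The regions should sit away from compartment walls and match across sessions, and the phantom should have the same alignment with the scanner axes each time. The worksheet should use (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), with blue standing for projection and green for association. Values near 1 are expected, because all four terms measure diffusion across filaments. She can then report the mean change after the upgrade with its confidence interval.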